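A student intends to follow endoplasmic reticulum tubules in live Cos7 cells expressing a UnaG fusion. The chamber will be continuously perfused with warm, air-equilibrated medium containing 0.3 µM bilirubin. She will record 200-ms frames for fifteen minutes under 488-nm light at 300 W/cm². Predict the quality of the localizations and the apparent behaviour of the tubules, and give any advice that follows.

Running out of bilirubin is not a serious risk, because perfusion keeps replacing it. However, flow also replenishes the oxidant in a brightly lit sample. A label that is extinguished by oxidation emits only until that reaction occurs, so a plentiful supply shortens every flash. The reactive species formed under illumination probably harm living material as well.

For UnaG in air, the off-rate is about 0.10 × 300, or 30 per second. Events will last about 33 ms, and many will be too faint to detect. As exposure continues, tubule movement may well freeze, although the cells may look intact. She could mistake this for a sparse, stable network.

She should replace the aerated flow with a generous volume of oxygen-scavenging medium that still contains bilirubin. This is phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% glucose, freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Blinking persists, but the off-rate falls to about 6 per second, giving roughly 1,200 photons per event in her frames. The cells are also protected and can survive more than three hours afterwards, though she should confirm that their tubules keep moving.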